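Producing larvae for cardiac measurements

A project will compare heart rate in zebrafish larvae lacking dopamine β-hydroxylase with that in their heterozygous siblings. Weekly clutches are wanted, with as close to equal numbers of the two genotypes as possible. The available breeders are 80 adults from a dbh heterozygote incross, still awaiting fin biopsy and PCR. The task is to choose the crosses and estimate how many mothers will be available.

Parental genotypes come from tissue cut under anesthesia, and this step largely decides how many mothers remain. Adult dbh homozygotes often die after the customary 0.16 mg/ml of tricaine but survive 0.08 mg/ml. They grow up looking normal, so all 80 candidates must receive the lower concentration from the outset. A run of good recoveries at full strength would prove little, because only one fish in four is a homozygous mutant.

Make the bath from 6 ml of buffered 4 mg/ml stock and 294 ml of system water. For other sizes, multiply the bath volume by the desired concentration and divide by the stock concentration. Immerse one adult, and take the biopsy as soon as it has lost equilibrium and no longer reacts to a light tail pinch, with its gill covers still beating steadily. Expect a longer wait than usual. An animal that remains responsive should recover uncut while an alternative is agreed with the veterinarian. Do not add stock, as intermediate strengths are not known to be safe.

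Transfer each biopsied fish directly to clean system water, flushing the gills if breathing weakens. Observe it until it swims normally, and inspect it later that day and the following morning. Genotype casualties along with survivors, then compare losses and recovery times across genotypes. This check matters because the dose reflects one laboratory's experience, with no dose-response curve behind it.

The expected number of homozygotes is N/4, or 20, with a standard deviation of √(3N/16), or about 4. An even sex ratio would give roughly ten females. They are fertile, and pairing them with heterozygous males yields half homozygous and half heterozygous larvae. Homozygotes sometimes die during or shortly after spawning, however, so hold some females in reserve, handle them sparingly and check them after each pairing. Propagate the line itself through heterozygotes.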